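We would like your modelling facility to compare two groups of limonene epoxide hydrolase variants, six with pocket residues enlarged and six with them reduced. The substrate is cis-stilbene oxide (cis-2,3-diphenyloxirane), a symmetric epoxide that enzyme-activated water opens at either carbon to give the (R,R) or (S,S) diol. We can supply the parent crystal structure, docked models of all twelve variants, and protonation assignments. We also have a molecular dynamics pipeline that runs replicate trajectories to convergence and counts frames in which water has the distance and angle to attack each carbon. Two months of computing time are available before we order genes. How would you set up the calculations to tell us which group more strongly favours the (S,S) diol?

The size of the effect sets the method. At room temperature, a tenfold preference for one diol needs only 1.4 kcal/mol between the two activation free energies, so we must ask whether counting frames omits anything that large.

Sampling noise is not my main concern, since your trajectories converge. Product assignment is also unambiguous, because the epoxide is meso and inversion at its R carbon gives the (S,S) diol however it lies in the pocket.

The harder issue is timing. Water and substrate adjust in picoseconds to nanoseconds, whereas turnover typically takes milliseconds to seconds. Both attack geometries can therefore be visited millions of times before reaction, and the product ratio follows the two transition state free energies. A geometry occupied in 1% of frames accounts for under 3 kcal/mol of a barrier of perhaps 15. Counting assumes that the remaining 12 are equal at both carbons.

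Could symmetry guarantee that? It does in solution, but the pocket is chiral. From knowledge of this enzyme, an aspartate protonates the epoxide as water attacks, so the reacting carbon develops positive charge. Here that carbon is benzylic, and its stabilization depends on how its phenyl ring is twisted. The two cis phenyls crowd each other, and your mutations change the space each has for rotating into conjugation. A resulting difference of 2 kcal/mol, about thirtyfold, would overturn a fivefold preference in frame counts. Averaging six variants may not cancel it, because the error could track pocket size, the very thing you are comparing.

I am fairly confident that counts alone are unsafe, though I cannot say they would reverse the ranking. I would use about two weeks of dynamics to obtain bound poses and their populations, then spend the remainder on QM/MM barriers for both carbons in all twelve variants, with both phenyls, the water and the catalytic side chains treated quantum mechanically. Use several starting structures per pose, compare population-weighted product ratios, and favour a group only if its advantage exceeds the scatter among structures and variants.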